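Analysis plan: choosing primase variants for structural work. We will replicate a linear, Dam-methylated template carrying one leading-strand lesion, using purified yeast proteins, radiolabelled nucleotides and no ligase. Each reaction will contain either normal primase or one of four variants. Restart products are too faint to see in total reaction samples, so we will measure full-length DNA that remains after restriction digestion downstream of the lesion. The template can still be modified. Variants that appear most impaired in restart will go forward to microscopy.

Most people would first cut 20 nt past the lesion and rank variants by the surviving signal. Lagging-strand daughters can survive that cut, however, so the ranking could reflect altered lagging-strand synthesis.

We will instead install three different unique sites at about 20, 50 and 85 nt, because re-priming gaps can exceed this span. These distances come from qualitative work in one system and will be calibrated here.

After cutting near the origin, we will electroelute full-length DNA and digest it with DpnI plus the nearest one, two or three enzymes. Native and then denaturing electrophoresis will reveal the survivors' strands. We will adopt the shortest window that removes Okazaki fragments for every variant while retaining stalled and restart strands with normal primase. A distant cut will not count as confirmation, since lagging-strand daughters pass that test.

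Ranking will use restart-strand signal relative to total replication, provided it disappears with undamaged template and without an origin-firing factor. Values are lower bounds, so apparently impaired variants will be rechecked with narrower windows for shorter gaps.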